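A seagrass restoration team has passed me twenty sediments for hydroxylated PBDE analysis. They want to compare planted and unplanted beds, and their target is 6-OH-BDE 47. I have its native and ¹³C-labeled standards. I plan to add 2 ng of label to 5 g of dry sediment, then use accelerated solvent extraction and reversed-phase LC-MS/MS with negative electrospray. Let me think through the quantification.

This combination of matrix, extraction and instrument reminds me of 6'-OH-BDE 100. That congener and its label each give a second, slightly earlier peak, going by one laboratory's experience at the bench, and the default there is to sum the pair in each channel before taking the ratio.

My target, though, is 6-OH-BDE 47, measured against its own label. Ordinary isotope dilution works well for it. Whether the other congener's extra peak comes from rearrangement or from something in its standards, I am neither measuring that compound nor using those standards. Mine also has four bromines instead of five, so I am monitoring different precursor masses. The usual procedure is the right one.

1. I'll weigh 5 g of each dried, homogenized sediment and add the 2 ng of label before extraction, so that it goes through the same losses as the analyte.

2. I'll extract the samples with the normal batch blank and spike, and acquire the usual quantification and confirmation transitions.

3. In each injection, I'll integrate the expected labeled peak and the native peak that coelutes with it. The ratio is simply native area divided by labeled area.

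4. I'll integrate the calibration standards in the same way and fit area ratio against native-to-label amount ratio.

5. I'll read each sample's amount ratio from the curve, multiply by 2 ng, and divide by 5 g. If an amount ratio were 0.75, for instance, the concentration would be 0.30 ng/g dry weight.

6. I'll tabulate the concentrations by bed type with the routine batch quality data.

I'm going ahead with our standard single-peak processing method for all twenty samples, and I'll use those values to compare the planted and unplanted beds.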